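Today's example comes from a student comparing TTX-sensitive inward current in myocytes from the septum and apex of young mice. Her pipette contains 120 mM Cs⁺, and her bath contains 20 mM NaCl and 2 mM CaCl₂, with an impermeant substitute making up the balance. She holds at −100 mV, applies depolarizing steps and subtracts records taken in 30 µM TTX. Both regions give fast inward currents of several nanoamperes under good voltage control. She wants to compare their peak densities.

Should she worry about the cesium? Recall when it causes trouble. Cs⁺ passes through cardiac Na⁺ channels to a slight extent. In a bath with no sodium, the only inward flow through those channels is a trickle of Ca²⁺, and outgoing Cs⁺ can match or exceed it. Since TTX stops both, the subtracted trace may show nothing inward at all. That experiment needs impermeant N-methyl-D-glucamine in the pipette.

Now look at her bath. It contains 20 mM sodium, so those nanoamperes are ordinary Na⁺ current. The channel strongly prefers Na⁺ to Cs⁺, and around the peak of the current–voltage curve the small efflux is negligible beside the influx. Her cesium is doing its intended job of blocking K⁺ channels, and she has no reason to change it.

She can therefore proceed as planned. She subtracts the TTX record from the control, measures the peak at each voltage, divides by that cell's capacitance and compares the septal and apical curves. She then reports the result as a comparison of Na⁺ current density.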